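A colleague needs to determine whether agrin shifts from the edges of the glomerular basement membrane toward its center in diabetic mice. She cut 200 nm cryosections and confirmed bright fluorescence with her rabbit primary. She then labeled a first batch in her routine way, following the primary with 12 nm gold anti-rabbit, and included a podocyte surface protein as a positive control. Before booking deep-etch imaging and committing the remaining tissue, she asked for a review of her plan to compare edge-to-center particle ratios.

The ratios depend on having enough particles inside the matrix, and this labeling may supply very few. Gold conjugates appear to penetrate cross-linked basement membrane poorly, even in thin sections. Neither of her checks tests this, since the fluorescent secondary is smaller and the surface protein is exposed. A handful of particles could hide a real shift or suggest a false one.

She should label the next batch in three layers, placing an unconjugated antibody between primary and gold. It may reach buried primaries and give the gold more numerous, more accessible targets. Steps are at room temperature unless specified.

1. Refix mounted sections with 4% paraformaldehyde for 20 minutes, rinse, and quench in PBS containing 50 mM glycine.
2. Block overnight at 4°C with 2% IgG-free BSA in PBS. The new conjugate would bind goat serum and may recognize bovine IgG.
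3. Incubate with rabbit anti-agrin in blocker overnight at 4°C, followed by three 20-minute PBS washes.
4. Add unconjugated goat anti-rabbit IgG, trying the fluorescent secondary's concentration for two to three hours, and wash again.
5. Add 12 nm gold anti-goat, about 1:15 in blocker, for two hours.
6. Finish with three 10-minute PBS washes and fixation in 2% glutaraldehyde.

Support for this approach is only qualitative, so she should run a two-layer section alongside and count particles per micrometer of membrane. No-primary and no-bridge sections will show the background as she titrates the bridge.

Only then should she label both groups identically and calculate a ratio for each animal. The extra antibody adds up to about 10–15 nm of displacement, which is acceptable for zones much farther apart but rules out claims about shifts of 10–20 nm. Super-resolution fluorescence on matching sections would provide an independent check of the distribution.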